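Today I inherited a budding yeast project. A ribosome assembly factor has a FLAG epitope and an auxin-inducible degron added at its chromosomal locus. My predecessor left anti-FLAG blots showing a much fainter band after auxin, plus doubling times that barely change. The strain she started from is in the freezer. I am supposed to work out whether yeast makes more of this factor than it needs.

The question concerns what ordinary yeast makes, and nothing in my folder measures that. Editing the end of a gene can alter RNA or protein abundance before any auxin goes in. I don't know whether it did here, or in which direction, so I'll thaw the starting strain.

I'll grow it beside independent tagged isolates, each with auxin and with solvent, in three biological replicates harvested at matching density. Because the starting strain lacks FLAG, I need an antibody to the factor itself.

From loading-corrected bands, I'll take B as untreated tagged over untreated parent, and r as treated tagged over untreated tagged. Their product, W, is the share of the normal supply left. All three get error bars. Supposing B were three and r were 0.3, that faint band would still represent 90% of normal, and unchanged growth would tell me almost nothing about surplus.

I'll also compare doubling times across all four conditions and confirm that auxin leaves the parent's expression and growth alone. Until then, I can only say that the degron responds.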